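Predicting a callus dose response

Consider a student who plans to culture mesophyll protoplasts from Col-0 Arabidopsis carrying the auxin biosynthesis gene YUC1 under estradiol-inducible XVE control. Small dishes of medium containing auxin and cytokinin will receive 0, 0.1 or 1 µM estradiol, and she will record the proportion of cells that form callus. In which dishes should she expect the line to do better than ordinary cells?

She should expect an advantage both without estradiol and at 0.1 µM, but not at 1 µM. The uninduced gain probably reflects leaky expression providing a small, helpful amount of auxin. Her zero-dose dishes therefore cannot stand in for ordinary cells. Using them as the only reference hides the gain and could make YUC1 appear inactive or harmful.

She should culture wild-type protoplasts in parallel, give every dish 0.1% DMSO, score callus on day 14, and compare the two genotypes at each dose, including zero.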